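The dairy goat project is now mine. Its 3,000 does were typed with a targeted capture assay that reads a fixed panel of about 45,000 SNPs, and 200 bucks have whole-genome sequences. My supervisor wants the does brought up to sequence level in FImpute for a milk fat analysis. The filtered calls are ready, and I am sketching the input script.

Any fixed panel leaves gaps, and some coincide with thick clusters of sequence variants. One such patch could crash FImpute for its entire chromosome, so I shouldn't just load everything that passed filtering. I'll first count panel SNPs and sequence variants in each megabase, noting where the former fall and the latter rise against chromosome medians. If a run dies, its worst patch comes out of the buck, doe and map files, and I'll renumber, retry and label it untested. The remaining patches stay in with warnings, since finishing won't make them accurate.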